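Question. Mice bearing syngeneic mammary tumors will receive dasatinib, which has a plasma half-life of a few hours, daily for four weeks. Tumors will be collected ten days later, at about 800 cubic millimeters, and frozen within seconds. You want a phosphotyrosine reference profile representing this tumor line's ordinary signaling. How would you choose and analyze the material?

Model answer. Ischemia is the usual threat to phosphotyrosine, but freezing within seconds deals with that. The harder issue is whether tissue with a long treatment history can count as ordinary. A half-life describes how fast a compound leaves the blood, and tissue exposed for weeks may recover much more slowly. If these tumors are still suppressed on day ten, a reference built from them would understate the line's Src signaling.

In breast cancer xenografts, weeks of dasatinib can leave Src family kinases, their substrates and other drug targets underphosphorylated for one to three weeks, even during regrowth. The cause is unknown and the evidence limited, so in syngeneic tumors this is a suspicion to test.

I would build the reference from four or five vehicle tumors of similar size, and profile as many treated tumors beside them. After isobaric labeling, I would enrich with phosphotyrosine antibodies and then metal affinity. Loading should be corrected with channel medians from the immunoprecipitation supernatant, since centering on phosphopeptides could conceal a broad fall. I would then look for a joint decrease in Src family sites, tensin, CDCP1 and DDR1, keeping the treated tumors out of the reference.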